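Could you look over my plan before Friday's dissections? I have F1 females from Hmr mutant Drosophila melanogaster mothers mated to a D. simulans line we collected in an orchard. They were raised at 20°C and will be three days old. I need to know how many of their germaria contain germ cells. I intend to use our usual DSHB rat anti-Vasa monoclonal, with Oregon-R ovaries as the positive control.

Vasa signal in these females comes from two alleles, and through stage 3 only the simulans product seems detectable. Your monoclonal binds only the melanogaster product, so inhabited germaria could stay dark however well Oregon-R stains.

Before Friday, test a rabbit anti-Vasa on germaria from both parental stocks, and use one that labels both for your count. Allow for faint hybrid signal when imaging. The timing has not been established across strains, so add the monoclonal and note how often it misses rabbit-positive germaria. Verify apparent vacancies with alpha-spectrin and Traffic jam.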